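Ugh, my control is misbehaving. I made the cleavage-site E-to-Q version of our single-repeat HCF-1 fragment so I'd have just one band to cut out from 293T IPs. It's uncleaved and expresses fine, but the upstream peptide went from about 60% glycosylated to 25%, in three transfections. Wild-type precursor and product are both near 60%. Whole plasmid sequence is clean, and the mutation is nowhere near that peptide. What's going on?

My best bet is that the mutant repeat is tying up OGT, which both cleaves and glycosylates HCF-1. The glutamate weakens binding to OGT loaded with UDP-GlcNAc, so E-to-Q creates a tighter, uncleavable site, as do Ala, Asp and Ser. Since wild-type precursor is already at 60%, simply being uncleaved doesn't explain the drop.

For a single band, keep the glutamate and disrupt docking by changing repeat threonines 17, 19, 21 and 22 to alanine. The upstream region recruits OGT independently, so glycosylation should stay near wild type. Check that and loss of cleavage, and confirm by deleting the repeat in a second construct.

Trapping in cells is unproven, so there are three possibilities, likeliest first:

- The repeat holds OGT unproductively on the same molecule. Adding the threonine mutations to the E-to-Q background should relieve that.
- The overexpressed mutant soaks up OGT throughout the cell. Using five- to tenfold less plasmid or coexpressing OGT should help.
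- Signal has moved into multiply glycosylated or missed-cleavage forms that you aren't counting. Search your existing data for these first.

To separate the first two, coexpress the mutant with differently tagged wild type and measure the peptide from each IP, with an RL2 blot of the lysates. If wild type stays near 60%, the effect is local to the mutant. If it falls too, suspect cell-wide sequestration.

If you'd rather skip cloning, go back to wild type. Precursor and product agree, so you can pool them by digesting on the beads, or by running the IP just 1 cm into the gel and cutting a single slice.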